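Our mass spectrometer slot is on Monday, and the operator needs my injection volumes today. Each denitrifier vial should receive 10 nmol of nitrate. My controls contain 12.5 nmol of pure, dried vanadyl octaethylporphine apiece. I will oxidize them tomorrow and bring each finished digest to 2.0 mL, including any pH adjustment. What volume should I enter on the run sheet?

Enter 0.40 mL, and autoclave each control, tightly capped, with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH (120°C, 55 minutes). At this alkalinity, nearly all four nitrogens become nitrate without ultraviolet treatment, giving about 50 nmol, or 25 nmol per mL. Low literature yields probably stem from insufficient hydroxide rather than an intractable porphyrin, so enlarging the injection to allow for them would overshoot your target. This recovery has not been widely replicated, so measure one digest's nitrate before Monday.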